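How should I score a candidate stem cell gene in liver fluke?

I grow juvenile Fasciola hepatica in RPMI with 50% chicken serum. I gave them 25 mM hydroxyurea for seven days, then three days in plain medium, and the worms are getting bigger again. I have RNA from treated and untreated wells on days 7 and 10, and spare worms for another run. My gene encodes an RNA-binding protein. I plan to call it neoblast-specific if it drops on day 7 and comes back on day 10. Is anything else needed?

Best answer: Three days after that treatment, flukes can be growing again while their proliferating cells remain scarce. Expect EdU-positive nuclei at roughly a seventh of the untreated level under continuous labelling, with no clear rise after washout. A true neoblast transcript should therefore still be low on day 10, and your rule would reject it. Drop the rebound requirement and do the following.

1. Repeat the culture with treated and age-matched untreated worms for both days. Replace hydroxyurea daily, since it is unstable in solution.
2. Give both groups identical EdU schedules. Continuous labelling at 500 µM also marks descendants, so give separate worms a final 24-hour pulse to measure current proliferation.
3. Assay nanos and argonaute alongside your gene. For every readout, divide the treated value by the untreated value from the same day. Use the markers to judge how far a neoblast transcript should fall, because mRNA need not scale with nuclear counts.
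4. Advance your gene if it falls with the markers and stays down while they and EdU stay down. If it rises alone, general growth or relief from drug stress is more likely.
5. If you want a rebound test, pilot lower doses, shorter exposures and longer washouts. Take the mildest regimen that suppresses labelling, and verify that labelling returns. Growth slows from about 10 mM, but that dose is not known to be reversible.
6. Cross-check with seven days without serum, which should leave about a fifth as many labelled nuclei and lower marker expression. Then confirm specificity by in situ co-localisation.

The evidence is thin, covering only this regimen and a three-day washout. Neither cell death nor permanent loss is established, and the transcript prediction is inferred from cell counts. If your pulse shows that proliferation has recovered, expect your gene to recover too.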